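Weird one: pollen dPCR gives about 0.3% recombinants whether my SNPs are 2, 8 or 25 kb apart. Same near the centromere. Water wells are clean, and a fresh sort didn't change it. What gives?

My best bet is that you're counting partitions that hold both parental alleles by accident. Real crossovers should generally rise with distance and nearly vanish near the centromere, so 0.3% looks like your assay's floor. At a typical Arabidopsis rate of 4 cM/Mb, 2 kb would give only 0.008%.

Assuming you're loading sorted nuclei, the likeliest source is two nuclei sharing a partition, either by chance or stuck together. If you detect just one parent's allele at the first SNP and the other's at the second, a mixed pair looks recombinant. A fresh sort with the same settings would reproduce that. Next come free DNA from broken nuclei or diploid tissue, then probe cross-reaction or rain being called positive. Water wells reveal none of these.

The quickest test is to mix pollen from the two parents equally, process it like the F1, and run both at your usual loading and at threefold and tenfold dilutions. Run each parent alone too. The mixture contains no true recombinants, so it measures your background directly. Background varies between labs and may not explain your result, so check whether the mixture also gives about 0.3%. Pool enough wells to expect about thirty events per dilution at the current rate.

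If the percentage falls with dilution, it's chance co-occupancy, so load less and use more wells. If it stays flat in the mixture but is absent from single parents, suspect clumps, and filter again and tighten the singlet gate using DNA stain area and width. If single parents show it, check thresholds and colour compensation, then run an annealing gradient and replace probes that still separate alleles poorly. If only the F1 shows it, look for diploid nuclei getting through the sort. A spun supernatant from your nuclei will reveal free DNA, which a gentle wash should reduce.

From now on, include the mixture in every run and subtract its rate before comparing samples, since background pulls fold changes towards one. Report raw and corrected rates, carrying the mixture's counting error into your confidence intervals.

If you have the channels, score all four alleles and reject partitions with both alleles at either SNP. Validate on markers a few cM apart. Should the floor still exceed your expected signal, switch to allele-specific long PCR on pollen DNA for the shorter intervals and sequence the products.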